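"No collagen here" is the tempting verdict on an X-ray scattering scan of muscle embedded in Technovit 9100 resin. Yet embedding can erase collagen's peaks, for unknown reasons, while those of the muscle filaments persist at smaller spacings. One surviving signal makes a processed specimen look trustworthy, although another has disappeared.

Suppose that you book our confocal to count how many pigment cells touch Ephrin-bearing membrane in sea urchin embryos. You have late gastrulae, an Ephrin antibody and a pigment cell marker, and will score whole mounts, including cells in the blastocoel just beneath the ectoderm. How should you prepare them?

Your count depends on what outlasts chemical treatment, which spares some structures and destroys others. Stained ectoderm would reassure you as the muscle peaks do, while the missing signal would belong to cytonemes, fine basal projections up to 15 µm long. Here the structures themselves are lost, so you would risk undercounting contacts.

Cytonemes carry most Ephrin signal, and neither methanol nor formaldehyde in seawater or ordinary buffer preserves them. We advise PEM fixative, which does. Start with fresh 4% formaldehyde in 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8. Drain the seawater, add at least 20 volumes, and fix for 20 minutes at room temperature. Before your session, check on spare embryos that phalloidin reveals long basal projections and that your pigment cell marker tolerates PEM.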